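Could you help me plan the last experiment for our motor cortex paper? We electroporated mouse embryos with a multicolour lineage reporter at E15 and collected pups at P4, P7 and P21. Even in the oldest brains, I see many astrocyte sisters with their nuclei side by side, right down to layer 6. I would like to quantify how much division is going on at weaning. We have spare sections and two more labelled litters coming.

Begin by staining your spare sections for Ki67, and expect very little at P21. Side-by-side sisters make up about a fifth of labelled astrocytes at each of your ages, because dispersal wanes along with division. Many of yours are probably old pairs, although fixed images cannot show that directly. In the new litters, give EdU 24 or 48 hours before fixation. Compare EdU-positive sister spacing at P4 and P7 to check for slowing, and reserve some pups for P21. Base your weaning estimate on the percentage of labelled astrocytes positive for EdU or Ki67.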